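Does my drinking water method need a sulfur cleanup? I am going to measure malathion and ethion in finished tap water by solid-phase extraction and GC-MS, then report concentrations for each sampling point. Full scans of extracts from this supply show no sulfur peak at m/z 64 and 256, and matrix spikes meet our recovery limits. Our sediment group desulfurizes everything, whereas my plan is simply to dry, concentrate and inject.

Your plan is fine. The choice of sulfur cleanup matters when elemental sulfur comes through with the analytes, as it often does from sediment, soil or sludge. In those cases, people sometimes reject copper because EPA Method 3660B warns that the powder may affect certain pesticides. That warning alone is a poor reason. In clean solvent, coarse granules that have been acid-activated and rinsed leave about 80–90% of your two compounds, even after a night in the refrigerator. For a sulfur-bearing extract, they would be the first thing to try, with recovery and sulfur removal checked in that matrix.

Your scans, however, show no sulfur peak, so there is nothing for either copper or tetrabutylammonium sulfite to remove. Both would add handling, cost you some analyte and give contaminants another way in. Good recovery through a cleanup is no reason to perform one you don't need.

Dry, concentrate and inject as you intended, with your usual blanks and matrix spikes, and leave the sulfur step out.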